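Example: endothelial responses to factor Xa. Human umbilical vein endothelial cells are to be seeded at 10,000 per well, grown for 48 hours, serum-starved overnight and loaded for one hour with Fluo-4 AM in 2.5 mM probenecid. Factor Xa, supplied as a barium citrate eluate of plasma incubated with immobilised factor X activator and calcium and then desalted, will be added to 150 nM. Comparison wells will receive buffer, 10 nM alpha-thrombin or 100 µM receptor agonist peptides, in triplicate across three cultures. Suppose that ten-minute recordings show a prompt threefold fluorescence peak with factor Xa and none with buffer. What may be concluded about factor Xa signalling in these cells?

Let's list what the factor Xa well receives that the buffer well doesn't. Barium citrate collects the vitamin K-dependent proteins together, including prothrombin, which is roughly ten times as abundant as factor X in plasma. Once we generate Xa in that mixture with calcium, it can make thrombin. Desalting removes small molecules and keeps both proteases.

Would there be enough to matter? At 150 nM Xa, we could be carrying roughly 1.5 µM prothrombin-derived material. Converting just 0.1% gives about 1.5 nM thrombin, enough for a prompt PAR1 calcium response. Conversion is slow without factor Va and phospholipid, but that small amount is very plausible. Buffer cannot cancel it, and our thrombin and peptide wells only show that the cells respond.

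So we can conclude that this preparation raises calcium, with contaminating thrombin the likeliest main cause. Xa can signal through PARs, but this peak does not demonstrate that. We should repeat with hirudin, confirming that it blocks our thrombin control, and with purified Xa. A response that survives hirudin and disappears with rivaroxaban would support direct Xa signalling. Rivaroxaban alone would be ambiguous, because it also stops further thrombin formation.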